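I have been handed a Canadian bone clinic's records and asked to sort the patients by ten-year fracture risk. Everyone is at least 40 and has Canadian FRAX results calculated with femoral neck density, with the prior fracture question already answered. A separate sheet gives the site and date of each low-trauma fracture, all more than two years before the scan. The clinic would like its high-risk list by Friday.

That separate sheet holds site and number, which FRAX has flattened into a single "yes". Bone density doesn't make up for the loss, so sorting on the stored scores would rank some people too low. I'll rescale first. Anyone with at least two fractures gets major osteoporotic risk times 1.3 and hip risk times 1.7. Anyone whose only fracture was a clinical vertebral one gets the 1.3, with hip risk untouched. If both descriptions fit, I use 1.3 just once. Other single fractures, even of the hip, keep their scores. Then I can sort.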